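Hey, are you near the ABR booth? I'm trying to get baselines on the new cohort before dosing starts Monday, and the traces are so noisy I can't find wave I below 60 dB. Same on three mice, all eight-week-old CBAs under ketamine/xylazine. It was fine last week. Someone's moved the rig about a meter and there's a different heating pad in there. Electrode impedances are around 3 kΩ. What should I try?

Try the heating pad first, as it's the likeliest source of new electrical noise. With a mouse connected, watch the live trace and unplug the pad at the wall for a minute, since switching it off may not be enough. If the noise drops, go back to the old pad or use a warm gel pack or circulating water pad with the pump outside the booth. Keep the mouse near 37 °C, because cooling shrinks and delays the waves.

If that doesn't help, suspect grounding or something near the new position. Check that the booth's ground wire was reconnected, run the rig from one outlet, and unplug nearby lights, chargers and monitors one at a time. Twist the electrode leads together and keep them and the preamp away from power and speaker cables. A 50 or 60 Hz ripple points to mains pickup. Your 3 kΩ is fine if all three electrodes are similar.

You can do this hunting without a mouse by putting the needles in saline. If saline is quiet but the animal is noisy with the pad unplugged, look for heartbeat or muscle activity, then reseat the needles and check anesthetic depth.

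If the baseline is no noisier than last week's but the waves are small, the move may have changed the sound level. Check the speaker's distance, angle and connections. I'd recalibrate with the microphone at ear position anyway before taking baselines.

Confirm that the settings still match last week's, typically a 300 Hz to 3 kHz bandpass, 512 averages and about 21 stimuli per second. Going to 1,024 averages helps a little, but fix the source first. Healthy CBAs that age should have click thresholds around 20 to 35 dB SPL.

If you're still stuck, put the rig back where it was with the old pad. Repeat those three mice once they've had a day or two to recover, and delay dosing if necessary, because you can't get the baselines afterward.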